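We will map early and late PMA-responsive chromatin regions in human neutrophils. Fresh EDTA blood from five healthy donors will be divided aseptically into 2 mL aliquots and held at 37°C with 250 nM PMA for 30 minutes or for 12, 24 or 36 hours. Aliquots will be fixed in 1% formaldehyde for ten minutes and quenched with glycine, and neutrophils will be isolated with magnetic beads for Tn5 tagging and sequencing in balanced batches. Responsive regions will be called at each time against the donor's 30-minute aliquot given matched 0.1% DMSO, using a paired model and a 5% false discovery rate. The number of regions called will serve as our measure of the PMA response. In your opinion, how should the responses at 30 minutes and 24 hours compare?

I start with what separates each sample from its reference. At 30 minutes, it is only PMA. At 24 hours, it is also a day at 37°C. I'd expect little drift over an hour or two, but a day brings glucose depletion, acidification and substantial neutrophil ageing and apoptosis. Donor pairing cannot cancel changes confined to one side of the comparison.

Then I ask which cells remain. PMA at 250 nM drives adhesion, aggregation and NET formation, with extensive death within hours. By 24 hours, the beads will probably recover a few atypical survivors, damaged cells and contaminants. Their flattened or altered profiles would be compared with intact neutrophils, and the differences would be labelled responsive.

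I expect a real, comparatively limited response at 30 minutes and no interpretable PMA count at 24 hours. If the late libraries work, they will probably give more calls, largely reflecting death, ageing and selection. If recovery collapses, calls could instead dwindle without implying that the response had subsided. I'd move the series to about 30, 60, 90 and 120 minutes, each with time-matched DMSO, and check viability, yield and purity before going later. A 24-hour vehicle control alone would not replace the lost cells.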